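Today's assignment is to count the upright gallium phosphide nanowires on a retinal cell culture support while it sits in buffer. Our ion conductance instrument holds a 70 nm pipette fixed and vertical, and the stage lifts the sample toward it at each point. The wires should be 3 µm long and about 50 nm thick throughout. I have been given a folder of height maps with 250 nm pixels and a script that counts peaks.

These maps record a surface only where it lowers the current to the setpoint. Walls parallel to the pipette hardly do that, and these tiny tops are easily missed, whichever part moves. The script could report zero on an intact array.

I will angle the pipette and approach motion about 35° above the support, retracting more than height/sin 35°, roughly 5.2 µm, so that the wires' sides can trigger a stop. No reliable threshold angle is known, so I will check my counts against electron micrographs.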